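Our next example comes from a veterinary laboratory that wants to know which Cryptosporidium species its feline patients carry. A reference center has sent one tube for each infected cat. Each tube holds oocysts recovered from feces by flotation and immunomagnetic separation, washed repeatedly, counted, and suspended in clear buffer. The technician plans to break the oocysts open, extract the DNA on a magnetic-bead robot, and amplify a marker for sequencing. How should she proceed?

Begin by asking what actually goes into the lysis tube. When it is whole cat feces, a bead kit can carry inhibitors into almost every extract, however normal the stool looks. In that case you would consider washing 100 mg of feces with 1 mL of chloroform:methanol, two to one by volume, and extracting the dried solids. The solvent removes lipids while most DNA stays with the solids, and the PCR delay can shrink by roughly three or four cycles.

Now look at her tubes. They contain purified, washed oocysts in buffer. The fecal material has already been removed, so a solvent wash has nothing useful to do, and handling a tiny pellet again would only risk losing it. Her ordinary plan is right, and it goes like this.

First, she mixes each suspension and takes an aliquot, using the supplied count to make sure it contains enough oocysts for the assay. She keeps the remainder for repeats.

Second, she sets up a known positive suspension and a buffer blank, which will go through every step alongside the samples.

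Third, she opens the oocysts by the laboratory's usual procedure, such as repeated freezing and thawing in lysis buffer. Their walls are tough, and DNA that stays inside cannot bind to the beads.

Fourth, she digests with proteinase K and runs the normal binding, washing and elution program on the robot.

Fifth, she runs the PCR with the extraction controls, a water control and the assay's usual internal control. The positive must amplify, and the blanks must show no parasite product. If a sample fails, she checks its internal control and oocyst count before repeating it.

Finally, she sequences the products in both directions and compares them with reference sequences to assign the species. She can do all of this with the standard kit as supplied.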